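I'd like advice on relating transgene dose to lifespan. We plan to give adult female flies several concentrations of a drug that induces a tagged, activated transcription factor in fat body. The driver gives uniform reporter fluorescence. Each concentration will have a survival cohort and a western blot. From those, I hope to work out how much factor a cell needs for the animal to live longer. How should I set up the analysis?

Build it around a stain of the factor at every concentration. A stronger band can mean more responding cells or more protein in each, and your question depends on separating those. Activated AOP accumulates strongly in only about a quarter of fat body nuclei under a driver that expresses GFP uniformly, likely through differences downstream of the driver. Your factor may behave similarly.

1. Stain several females from each cohort, including uninduced controls. Use an antibody against the factor for comparisons with its native level.
2. Identify all nuclei by DAPI, compare distributions, and determine the responding fraction, f, over a range of thresholds.
3. Where cells move together, take the blot ratio, B, as their level.
4. Elsewhere, try R = [B − (1 − f)r]/f for responders, with r the other cells' level over baseline. This requires similar cell sizes and baselines. Discard R if whole-cell intensity ratios disagree.

For unevenly induced cohorts, plot lifespan against both responding fraction and responder level, and do not quote a cellular requirement from B alone.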